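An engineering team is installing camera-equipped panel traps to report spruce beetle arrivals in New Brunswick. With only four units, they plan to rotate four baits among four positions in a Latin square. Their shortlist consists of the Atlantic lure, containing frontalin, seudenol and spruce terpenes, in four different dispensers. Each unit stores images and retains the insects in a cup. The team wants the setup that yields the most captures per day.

Question 1. Why might all four baits perform poorly?

Answer. They share one recipe, which is a poor match for the pheromone that eastern spruce beetles produce. A camera records only what the odor attracts, and changing dispensers cannot supply a missing compound. Matching the local signal can multiply catches several times.

Question 2. What should the team rotate instead?

Answer. They should work from local emissions, which suggest MCOL, seudenol and spruce terpenes with no frontalin. The other three baits should be that mixture with frontalin, the Atlantic lure and terpenes alone. Terpene release stays constant, and each bait occupies each position once. They should repeat the square, verify species from the cups, and model counts by bait, position and period, allowing for overdispersion.

Question 3. Would beating the Atlantic lure prove that frontalin repels the beetles?

Answer. No, because pairing MCOL with seudenol could explain the improvement. Only the two mixtures differing solely in frontalin isolate its effect. Existing support is sparse and comes from funnel traps, so the team must measure the benefit on its own panels.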